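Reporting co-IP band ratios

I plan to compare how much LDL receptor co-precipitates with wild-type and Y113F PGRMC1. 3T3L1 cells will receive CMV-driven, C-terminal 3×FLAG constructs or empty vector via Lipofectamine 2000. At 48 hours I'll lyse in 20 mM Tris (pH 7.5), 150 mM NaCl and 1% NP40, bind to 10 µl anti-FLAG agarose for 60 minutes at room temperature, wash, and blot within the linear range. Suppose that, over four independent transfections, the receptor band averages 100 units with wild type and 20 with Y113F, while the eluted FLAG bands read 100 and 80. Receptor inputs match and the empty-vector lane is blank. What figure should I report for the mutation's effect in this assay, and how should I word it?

I first ask what the receptor band measures. It is the receptor still attached to the beads after lysis and washing, so it depends on how much bait I recovered. Wild type gives 100/100, or 1.0, and Y113F gives 20/80, or 0.25. If the mutation did nothing, I would expect about 80 receptor units with the mutant, far above the 20 observed. Matched inputs exclude a shortage of receptor, and the blank empty-vector lane excludes appreciable sticking to the resin.

Could overexpression or the FLAG tag create the association? Either could influence it, but both constructs share the tag and promoter, and their recovery is similar. A 20% difference in bait is unlikely to produce a fourfold difference per unit of bait. This limits what I can say about endogenous PGRMC1, but leaves the comparison in this assay intact.

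I also wonder whether the mutant complex falls apart faster during an hour in NP40 at room temperature, or whether the association runs through another protein. Either is possible, but the loss would still be an effect of the mutation on co-precipitation. I just wouldn't translate it into a binding affinity.

I would report a 75% reduction, calculating the normalised ratio within each transfection and giving its spread. My wording would be: "In 3T3L1 cells expressing PGRMC1-3×FLAG, Y113F reduced LDL receptor co-precipitation, normalised to recovered FLAG protein, to approximately 25% of wild type (four independent transfections)."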